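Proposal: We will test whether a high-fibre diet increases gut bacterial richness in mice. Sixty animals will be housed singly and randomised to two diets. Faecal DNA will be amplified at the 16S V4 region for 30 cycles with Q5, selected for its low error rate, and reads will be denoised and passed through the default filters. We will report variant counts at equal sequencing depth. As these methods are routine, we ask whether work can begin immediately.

Review: Cage effects would be most reviewers' first objection, but single housing removes them.

I am less satisfied with the justification for the enzyme. It cites one measure of error as though it covered all of them. Where faults arise by separate routes, the best performer on one may be poor on another, and what counts is the fault that remains after correction.

The quoted rate describes base substitutions, and denoising lowers these about tenfold. It omits chimeras, which form when unfinished products prime on related 16S templates and which callers detect only in part. The survivors would inflate variant counts. If the diets produce different mixtures of templates, the inflation may differ between groups and distort the diet effect too.

The authors should not infer a low chimera rate from high fidelity. At 30 cycles, Q5 can give about 8% chimeric reads against about 1% for AccuPrime, despite making half the base errors. These expectations derive from one laboratory's conditions and are unexplained, so I request a pilot first. Amplify a mock community and extracts from both diets with Q5, AccuPrime and KAPA HiFi, at 30 cycles and at lower numbers. Measure mock chimeras against the known sequences, and report the fraction that the default filters catch. Then select the enzyme on chimeras, denoised errors and usable yield, and run the study at the fewest cycles that provide enough library.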